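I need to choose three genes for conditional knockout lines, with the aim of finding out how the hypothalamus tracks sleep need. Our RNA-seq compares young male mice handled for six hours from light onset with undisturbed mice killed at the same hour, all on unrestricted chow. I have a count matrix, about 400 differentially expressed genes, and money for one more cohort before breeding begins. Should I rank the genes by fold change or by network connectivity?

Either ranking could have you knocking out hunger genes. This procedure can cost mice about 5% of their weight despite free chow, and your two groups cannot separate that from lost sleep. Laboratories get mixed results, including anything from unchanged to more than doubled intake, so use the next cohort to check yours.

1. Start with intake and weight, because they decide the design. Measure spillage-corrected intake in both conditions. Weigh each mouse at collection time on two baseline days and after treatment. Percentage change is 100 × (final weight − baseline mean) / baseline mean.
2. If deprived mice eat extra, match intake or withhold food from both groups. Extra eating does not rule out a deficit.
3. If weight falls, pair-feeding alone leaves the deficit uncontrolled. Run undisturbed mice with chow, deprived mice with chow, and undisturbed mice fasted for the same six hours, all in home cages with water.
4. Pilot the fast, adjusting it until the weight losses match. Record sleep, because hungry mice may stay awake.
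5. Estimate the shortfall by fitting hourly baseline data to intake = a + b × minutes awake. Sum predicted minus observed intake across the deprivation. This is approximate, as it does not measure expenditure.
6. If there is weight loss, consider adding deprived mice given palatable food and sleeping controls on that diet. Verify that the supplement prevents the loss.
7. Collect at one circadian time without refeeding, since rebound eating can confound recovery samples. Measure corticosterone, which both fasting and deprivation raise. Handling stress remains uncontrolled.

Then test deprived mice directly against each undisturbed group. Choose your three from genes that differ from both and still respond under supplementation. Move genes reproduced by fasting down the list, as they may be metabolic.

How much the deficit shapes hypothalamic expression is untested, and weight matching and supplementation still need validation, so treat even the finalists as candidates.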